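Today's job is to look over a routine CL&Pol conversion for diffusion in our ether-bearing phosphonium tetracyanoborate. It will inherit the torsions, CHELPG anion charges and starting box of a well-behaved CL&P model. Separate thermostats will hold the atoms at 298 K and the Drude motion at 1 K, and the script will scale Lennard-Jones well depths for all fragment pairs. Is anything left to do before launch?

Heat leaking into the Drude oscillators is what everyone asks about, and the cold thermostat handles that. I'm less easy about trusting inherited numbers because they worked in a simpler model. Values that a fit barely constrains can pass there, then misbehave when their neighbours are allowed to respond to them.

The buried boron and carbon charges are probably such values, with induced dipoles supplying the response. In this salt, with only cation–anion scaling, CHELPG gives clustered anions and diffusion around four to seven times too slow. Our blanket scaling pushes the other way, so I could even get a believable number from two faults.

I need to change both. The anion gets atomic dipole moment corrected Hirshfeld (ADCH) charges from its optimized wavefunction, averaged by symmetry, summing to −1 and entered before the Drudes. The script must then scale cation–anion well depths alone, since ADCH with everything scaled gives too low a density and diffusion ten to twentyfold too fast. I'll inspect the pair coefficients myself, and launch when a trial reproduces measured density and diffusion without extra anion contacts.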